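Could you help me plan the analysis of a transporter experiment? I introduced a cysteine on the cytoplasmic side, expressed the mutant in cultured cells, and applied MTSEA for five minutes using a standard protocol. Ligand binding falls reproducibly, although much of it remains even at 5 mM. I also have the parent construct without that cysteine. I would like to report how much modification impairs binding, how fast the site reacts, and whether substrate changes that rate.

All three answers depend on whether MTSEA reaches the cysteine. Observed inhibition equals the fraction of transporters modified times the fractional loss in each. Despite its reputation for crossing membranes, MTSEA can leave much of a cytoplasmic site untouched, so a modification that abolishes binding may appear to remove only half.

1. Keep binding as your readout, because uptake collapses in permeabilized cells. Subtract the signal left with a saturating competitor. If you use imaging, count only the plasma membrane.

2. Put most of your effort into a grid of detergent and reagent concentrations. Cross digitonin, from zero to beyond 25 μg/mL, with MTSEA from 1 μM to 5 mM. Treat for five minutes, wash, and assay. Express each curve relative to cells given that digitonin dose without MTSEA, so that detergent damage is not scored as inhibition.

3. Select the lowest digitonin dose beyond which inhibition grows no further and at which control binding remains clearly measurable. Detergent alone should nearly eliminate substrate accumulation while sparing much of the membrane binding. Residual binding suggests a real partial effect only when it persists as both digitonin and MTSEA increase. If control binding fails first, the size of the effect remains unresolved.

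4. Run the parent construct at the selected dose. Some inhibition is tolerable if its rate is far lower, for example by a couple of orders of magnitude.

5. Fit the MTSEA concentration giving half-maximal inhibition and calculate k = ln(2)/(t × IC50). Use 300 seconds and a molar IC50 to obtain M⁻¹ s⁻¹.

6. Repeat with substrate present only during modification, then wash all samples into one assay buffer. A faster reaction suggests a more open cytoplasmic pathway.

The suggested digitonin range rests on one position in one cell line, so let your own grid decide. Even complete loss of binding would not show that the residue touches substrate.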